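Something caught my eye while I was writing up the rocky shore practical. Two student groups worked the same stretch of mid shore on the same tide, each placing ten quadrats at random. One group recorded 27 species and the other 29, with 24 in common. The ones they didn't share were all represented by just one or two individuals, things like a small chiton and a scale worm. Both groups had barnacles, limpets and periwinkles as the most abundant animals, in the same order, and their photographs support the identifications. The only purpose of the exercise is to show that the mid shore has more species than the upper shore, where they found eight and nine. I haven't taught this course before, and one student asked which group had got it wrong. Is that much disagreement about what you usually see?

Yes, that is normal, and neither group got it wrong. Sharing 24 of 32 species is good agreement for ten quadrats each. Random quadrats land on different patches, so an animal present as one or two individuals is easily caught by one group and missed by the other.

You can tell the student that both groups took valid samples of the same shore, and that they agree on the dominant animals and on the point of the exercise: 27 and 29 species on the mid shore is about three times the eight and nine on the upper shore. You can write it up as it stands.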